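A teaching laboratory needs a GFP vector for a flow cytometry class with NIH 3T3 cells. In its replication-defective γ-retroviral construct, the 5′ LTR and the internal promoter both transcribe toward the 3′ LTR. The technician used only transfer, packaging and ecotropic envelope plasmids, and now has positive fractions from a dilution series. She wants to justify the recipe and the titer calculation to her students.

Double-stranded RNA requires complementary strands, which an inverted cassette supplies. Nodamura B2 dampens the response, whereas an intron bearing an antisense polyadenylation signal removes the opposing strand. With that intron present, B2 has nothing to rescue and can cost titer.

Here both promoters point the same way, so neither remedy is called for and the three-plasmid recipe stands.

Below 20% positive, most green cells represent one transducing unit. Positive fraction × cells seeded therefore approximates the units delivered, and dividing by the mL of supernatant applied gives the titer.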